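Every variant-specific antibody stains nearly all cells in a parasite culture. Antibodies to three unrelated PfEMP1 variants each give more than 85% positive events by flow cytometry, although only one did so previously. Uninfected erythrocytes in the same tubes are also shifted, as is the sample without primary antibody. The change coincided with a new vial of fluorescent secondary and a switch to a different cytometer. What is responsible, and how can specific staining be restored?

The new secondary is most likely binding nonspecifically, because it is too concentrated, aggregated or reactive with human red cells. A shift without primary antibody, on uninfected cells too, means the primaries and var switching cannot explain the background. The other real possibility is that the old gate doesn't suit the new cytometer.

To separate these, run unstained cells, DNA dye alone, secondary alone and your known positive on the new instrument, adding the old secondary if any remains. Then work through the following:

1. If secondary alone is much brighter than unstained cells, the reagent is responsible. Check its target species, concentration and cross-adsorption against the old vial. Spin it at about 12,000 g for 10 minutes and titrate the supernatant from 1:100 to 1:2,000 in PBS with 1% BSA, washing three times. Choose the dilution that best separates the known positive from the control. If background persists, preabsorb it against uninfected red cells or replace it with one highly cross-adsorbed against human immunoglobulin, especially if you culture in human serum.
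2. If unstained cells also fall in the positive gate, the settings are responsible. Voltages and gates don't transfer between instruments, so put the unstained cells low but on scale, check that the filters suit the fluorophore, and redraw the gate on your negative control.
3. If the shift appears with DNA dye alone, it is spilling into the antibody channel. Set compensation with single-stained controls, although this would mainly affect infected cells and could only be part of the problem.

If the result is ambiguous, run the same tubes on the old cytometer, or look for surface fluorescence on secondary-only cells under a microscope.

Staining is restored when secondary-only cells sit close to unstained ones and only the original antibody gives a clear positive population among single infected cells. Repeat the affected experiments rather than subtracting the background, and compare each new vial with the old one before it runs out.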